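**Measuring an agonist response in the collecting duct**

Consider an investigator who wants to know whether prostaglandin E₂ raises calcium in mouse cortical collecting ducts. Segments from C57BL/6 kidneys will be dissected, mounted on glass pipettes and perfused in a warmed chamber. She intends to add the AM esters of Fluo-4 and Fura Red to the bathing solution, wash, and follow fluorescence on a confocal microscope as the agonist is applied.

Traces of this kind arise when membrane-permeant dye esters enter cells and are cleaved to calcium-sensitive forms. With excitation at 488 nm, Fluo-4 brightens as calcium rises while Fura Red dims, so their ratio increases. Everything depends on enough dye getting into the cells of interest.

That is a real obstacle in the living mouse kidney, where Rhod-2 AM injected under the capsule leaves collecting ducts almost unlabelled and micropuncture is needed. Here, however, the ducts are dissected out and perfused. Such ducts load well with Fluo-4 and Fura Red, so the ordinary procedure applies.

1. Mount the segment, establish steady perfusion and check that the epithelium is intact.
2. Dissolve the esters in DMSO, dilute them in physiological solution and incubate the duct according to the laboratory's usual loading protocol.
3. Wash away free dye and allow time for de-esterification. Confirm that the cells are visible in both emission channels.
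4. Record a stable baseline, then apply prostaglandin E₂. Hold the perfusion rate constant throughout, because increasing flow itself raises calcium in isolated ducts.
5. Outline individual cells and subtract each channel's background. Calculate R = (Fluo-4 signal − its background)/(Fura Red signal − its background), and divide by the resting ratio to obtain R/R₀.
6. Repeat with vehicle, using the same solution changes and timing, so that any disturbance from switching the bath is represented in the controls.
7. Apply a positive control such as ATP at the end, to establish that cells with flat traces were able to report a rise.
8. Average the responses for each mouse and compare agonist with vehicle, using animals as replicates.

Micropuncture would add difficulty without solving any problem in this preparation. The investigator should load the ducts as she planned, and attribute to prostaglandin E₂ any rise in the ratio beyond the vehicle response at constant flow.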